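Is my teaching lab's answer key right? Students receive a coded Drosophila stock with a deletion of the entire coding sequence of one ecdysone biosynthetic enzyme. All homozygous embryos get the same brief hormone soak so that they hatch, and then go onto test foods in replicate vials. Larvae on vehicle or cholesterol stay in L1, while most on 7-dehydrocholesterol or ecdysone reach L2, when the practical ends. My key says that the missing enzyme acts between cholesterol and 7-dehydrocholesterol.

Extra substrate can raise hormone output through an impaired step only if that step retains some activity. This matters with RNAi or weak alleles, where early sterols can push most larvae through a single molt without bypassing anything. In those animals, you need to follow development to L3 and compare each precursor with ecdysone before locating the defect.

Your stock lacks the enzyme's whole coding sequence. There is no weakened enzyme for extra substrate to drive, so a compound entering before the missing reaction should not help. A molt is therefore reasonable evidence of bypass, and your L2 endpoint supports the ordinary reading. Have the students work through it as follows.

1. Confirm that the scored larvae are homozygotes, using the stock's marker, because siblings with an intact copy will molt on any diet.

2. Check the vehicle group. Its arrest in L1 shows that the embryonic soak does not itself carry larvae through the first molt.

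3. Check the ecdysone group. Its molting shows that the animals eat the food and can respond to hormone.

4. Stage the larvae by their mouth hooks, and divide the number reaching L2 by the number placed in each vial. Compare each supplement with vehicle, treating vials as the replicates.

5. List the compounds in pathway order, and place the block after the last one that fails and before the first one that works.

Here cholesterol fails and 7-dehydrocholesterol works, so the missing activity lies between them. That is the conversion carried out by Neverland, the product of nvd, and students can check their inference when you reveal the genotype.

Your key is right, and the practical does not need to run longer to support it. Just keep the conclusion to the position of the block, since the class has not tested whether the supplement supports development to adulthood.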